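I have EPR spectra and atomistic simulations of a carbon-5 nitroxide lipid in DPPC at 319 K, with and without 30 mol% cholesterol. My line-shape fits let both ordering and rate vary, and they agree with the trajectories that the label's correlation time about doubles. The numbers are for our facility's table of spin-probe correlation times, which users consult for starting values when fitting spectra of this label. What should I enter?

Most people would enter the fitted times directly, and here that is right. Trouble starts when label results are used to describe unlabelled lipids. In simulated fluid DPPC, those gain order with cholesterol while their time changes little, following neither the probe's slowdown nor a fixed-diffusion cone's speed-up.

Your table describes the probe itself, so no transfer occurs. List each composition's time and order parameter, with the temperature and fitting model. Cholesterol effects differ among labs, so overlay calculated and measured spectra, and ask users to do likewise.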